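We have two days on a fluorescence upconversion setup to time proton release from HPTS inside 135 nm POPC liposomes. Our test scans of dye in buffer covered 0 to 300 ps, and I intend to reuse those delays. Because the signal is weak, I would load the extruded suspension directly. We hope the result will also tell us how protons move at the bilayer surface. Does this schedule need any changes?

Lengthen the scan and purify the sample. Plan around a transfer time of 200 ps, or 5 ns⁻¹, rather than the roughly 110 ps of bulk water. HPTS seems to interact with the enclosing membrane despite its high solubility, and your present window would span only one and a half decay times.

Sample densely through 600 ps, then add sparser points into the nanosecond range to distinguish the recombination tail. Pump near 400 nm and gate the emission near 450 nm. Fit the initial component with your response function, leaving the rate adjustable over 2–12 ns⁻¹, because the expected value is tentative and may not hold in your buffer.

Gel-filter immediately before scanning and compensate for the lost brightness by averaging longer. The extra signal in the crude suspension comes from external HPTS and would conceal the slower kinetics. Run that suspension and free dye as controls under the same buffer conditions. If successive scans drift toward 110 ps, check for leakage.

For your surface question, bring a lipid-tethered derivative. Entrapped HPTS can miss large changes at the interface even though it is slowed.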